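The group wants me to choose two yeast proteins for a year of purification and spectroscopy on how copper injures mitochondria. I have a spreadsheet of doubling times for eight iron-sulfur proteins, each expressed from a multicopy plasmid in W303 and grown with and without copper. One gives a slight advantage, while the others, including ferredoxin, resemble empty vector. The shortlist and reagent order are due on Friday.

Extra copies of a protein speed growth only when what they supply is limiting in that host. This spreadsheet therefore cannot tell me that seven proteins escape damage. Ferredoxin is the warning: it protects against copper in BY4741, where Hap1 is defective, yet looks inert when Hap1 works, as it does in W303. I could be discarding our best subject.

Before ordering, I will move the plasmids into BY4741 and find a copper dose that slows the control without arresting it. From three independent runs, I will calculate ln(2)/doubling time, subtract the vector rate, and also scale each gain by measured fold overexpression. I won't add a SOD2 deletion, which can make a protective gene look harmful.

The host effect is poorly documented and may not extend to the other seven, so important negatives also deserve a weakened-allele test at barely inhibitory copper. The two places should go to candidates that then show copper-dependent loss of preloaded iron-55. On Friday I will submit that schedule and hold the order.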